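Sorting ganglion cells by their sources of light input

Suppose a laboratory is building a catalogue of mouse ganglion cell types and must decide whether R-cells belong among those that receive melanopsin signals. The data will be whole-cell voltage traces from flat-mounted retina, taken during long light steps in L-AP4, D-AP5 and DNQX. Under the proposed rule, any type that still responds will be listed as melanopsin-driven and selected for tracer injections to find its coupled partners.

This rule will misfile R-cells unless the bath also contains 1 μM ACET. The three standard drugs leave their OFF pathway partly active, giving a small, maintained hyperpolarization and, in some cells, spikes at light offset. Tracer injections prompted by that response would be chasing ordinary rod or cone input. ACET, a selective antagonist of GluK1 kainate receptors, abolishes most of it.

The shape of the response is a useful guide. Residual OFF input is negative-going and nearly independent of intensity. The melanopsin-like response of wide-field amacrine cells coupled to melanopsin ganglion cells is instead a slow depolarization that increases with intensity and withstands ACET.

Laboratories have obtained differing results, and the leak is not established for other cell types, so base each catalogue entry on the following procedure.

1. Record without drugs, then with 100 μM L-AP4, then with 30 μM D-AP5 and 40 μM DNQX as well. Include cells that look purely ON, since their OFF input may appear only under L-AP4.
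2. Present 15-second steps spanning roughly 11 to 13.5 log photons/cm²/s. Measure the final five seconds against baseline, using the lower edge of the trace to minimize spike distortion, and examine the period after each step.
3. Wait about ten minutes and measure again. Flat traces from healthy cells mean that three drugs, given that time, are adequate for the type.
4. If the cells still respond, add ACET and repeat. Hold other cells in the three drugs for a matching period, because gradual drug entry or rundown can also shrink a response.

Enter a response that is lost specifically in ACET as rod or cone input. Investigate responses that ACET does not alter, and give priority for tracer injections to types with a slow depolarization that grows in brighter light.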